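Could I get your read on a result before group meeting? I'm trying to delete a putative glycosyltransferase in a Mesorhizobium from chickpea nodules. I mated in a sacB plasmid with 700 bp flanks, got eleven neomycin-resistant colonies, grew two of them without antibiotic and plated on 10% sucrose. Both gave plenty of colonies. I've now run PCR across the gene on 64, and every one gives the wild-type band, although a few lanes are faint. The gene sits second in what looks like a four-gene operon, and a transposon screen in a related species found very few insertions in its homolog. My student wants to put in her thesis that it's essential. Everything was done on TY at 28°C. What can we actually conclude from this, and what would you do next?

You can conclude only that no deletion was recovered on TY with sucrose at 28°C, and that is what the thesis should say. Zero in 64 suggests a fitness cost if these are true excisions, but failed counterselection, biased crossover or polarity could also explain it. Polarity could explain the transposon data too.

I would do the following, in order.

1. Patch the 64 on neomycin. Resistant colonies probably retain the plasmid with inactive sacB, so they don't count.
2. Repeat the faint PCRs with primers outside the flanks. Map the crossover in all eleven integrants, and resolve one from each side if available, since your two may share a bias.
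3. Check that the deletion is in frame and spares the next gene's ribosome binding site.
4. Repeat the selection with 5% sucrose, also trying defined medium and 22°C. Wait ten days or more and pick tiny or dry colonies, because polysaccharide mutants are often slow or osmotically sensitive.
5. Resolve integrants carrying the gene on a replicating plasmid, alongside an empty vector control. Recovering deletions only with the extra copy supports essentiality under those conditions and argues against polarity.

Start building that plasmid now, as it provides the deciding experiment. For a stronger claim, show that growth stops when an inducible copy is switched off.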